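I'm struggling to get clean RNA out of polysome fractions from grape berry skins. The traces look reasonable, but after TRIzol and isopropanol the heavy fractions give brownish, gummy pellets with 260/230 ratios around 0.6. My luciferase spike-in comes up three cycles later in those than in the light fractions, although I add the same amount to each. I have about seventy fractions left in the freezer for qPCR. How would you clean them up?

This sounds like pectin and oxidized phenolics coming down with the RNA, helped by the extra sucrose in heavy fractions. I'd switch to a CTAB cleanup followed by a silica column, testing it on a few spare fractions first.

Add at least an equal volume of 2% CTAB, 2% PVP-40, 2 M NaCl, 100 mM Tris pH 8 and 25 mM EDTA, with fresh 2% mercaptoethanol. Heat at 65°C for ten minutes and extract twice with chloroform:isoamyl alcohol. Mix the aqueous phase with binding buffer and ethanol as your cleanup kit directs, load it in several spins, and add an extra wash. Redissolved pellets can go through the same procedure.

If columns clog, precipitate the aqueous phase overnight at 4°C in 2 to 2.5 M LiCl, then wash with 70% ethanol. This leaves most polysaccharide behind but recovers dilute RNA poorly, so pool neighboring fractions if necessary.

To separate inhibition from loss, reverse transcribe an existing heavy sample neat and diluted tenfold. A gap well below 3.3 cycles means inhibition, and dilution may rescue those samples. A normal gap points to loss during extraction.

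Process all fractions identically, adding the spike before extraction, and aim for spike values within about one cycle. Trust that over 260/230, which is unreliable in dilute RNA, and don't simply normalize away the current eightfold difference.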